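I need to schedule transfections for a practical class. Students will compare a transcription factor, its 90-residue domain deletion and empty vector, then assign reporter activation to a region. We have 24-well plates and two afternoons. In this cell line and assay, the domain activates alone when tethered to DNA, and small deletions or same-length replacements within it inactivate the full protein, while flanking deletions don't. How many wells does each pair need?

They'll be locating a function from one large removal. That can mislead when the function lives in an adjacent stretch that the removal disables, and no number of wells would expose the error.

But that requires activation to reside outside the deleted interval. Here the required sequence lies within a fragment that works alone, the flanks are dispensable, and the replacements argue against mere spacing. The ordinary reading is sound.

I'll give each pair nine wells, three per construct, transfecting on the first afternoon and reading on the second. They can calculate (mutant − empty vector)/(wild type − empty vector) and credit the domain.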